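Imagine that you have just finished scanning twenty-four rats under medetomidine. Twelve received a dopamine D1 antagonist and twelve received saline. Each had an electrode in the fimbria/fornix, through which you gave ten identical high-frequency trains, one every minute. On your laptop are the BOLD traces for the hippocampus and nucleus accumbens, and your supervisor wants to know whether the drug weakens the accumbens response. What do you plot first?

Plot each rat's hippocampus, scaled to its opening baseline, with slow changes left in. Watch what follows train one. Expect roughly half the traces to fall promptly and the others to stay high, probably reflecting afterdischarges. The accumbens may give you no such warning.

Why care, if you only want the late trains? Because rats with that lingering response still respond differently many minutes later. Neither deleting train one nor resetting baselines cures this, and your group means will partly reflect how many such rats each group happened to get.

So hide the drug codes, find the gap between recovery times, and give each session its hippocampal label. No gap means no forced split. Then take each rat's mean accumbens response over trains five to ten, as percent change from the preceding 12 seconds, and fit amplitude ~ treatment × state.

Show the counts and pooled result as well, since a drug that alters afterdischarge probability can bias that model. The evidence here is limited, and only electrical recording confirms afterdischarges.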